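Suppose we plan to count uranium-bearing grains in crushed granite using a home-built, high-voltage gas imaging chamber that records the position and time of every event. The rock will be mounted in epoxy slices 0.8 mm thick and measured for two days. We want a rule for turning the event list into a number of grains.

Counting every spot above background assumes only grains make spots. On a BeaQuant, air pockets in thick epoxy do too, so start here by polishing below about 100 µm.

A long-lived grain counting at rate r for time T gives rT counts. Each of 25 equal bins therefore expects the fraction (rT/25)/(rT) = 4%, whatever the brightness. BeaQuant pockets instead average an hours-long rise, then a plateau, while dust fades.

Check your chamber by plotting these fractions for confirmed grains, isolated pockets and intact blank resin from one run. Exclude rising spots as probable artifacts only if pockets rise and both other references stay flat.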